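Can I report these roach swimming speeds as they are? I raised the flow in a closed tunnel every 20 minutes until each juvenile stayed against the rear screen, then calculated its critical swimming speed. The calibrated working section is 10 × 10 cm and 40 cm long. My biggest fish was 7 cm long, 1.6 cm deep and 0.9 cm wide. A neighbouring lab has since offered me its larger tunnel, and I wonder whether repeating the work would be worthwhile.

Yes, report them as usual. A repeat would be worthwhile if the fish filled much of the tunnel's cross-section. Near the customary 10% limit, critical speed can come out a fifth or more too low, and the standard correction restores little of that. About 2% is the target for accurate work.

Your biggest roach has a cross-section of π × 1.6 × 0.9 / 4 = 1.1 cm², just 1.1% of the section. The length also exceeds the recommended four body lengths. Your tunnel is already roomy enough, so simply give these dimensions alongside your speeds.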